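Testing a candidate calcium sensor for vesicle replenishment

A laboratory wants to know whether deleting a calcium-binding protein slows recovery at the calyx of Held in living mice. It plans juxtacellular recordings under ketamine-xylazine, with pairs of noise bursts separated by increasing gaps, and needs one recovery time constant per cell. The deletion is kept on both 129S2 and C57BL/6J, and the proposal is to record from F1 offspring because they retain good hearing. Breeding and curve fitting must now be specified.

A recovery curve can be fitted only if the first burst weakens the synapse, so breed these littermates on pure C57BL/6J. The proposed hybrids fire spontaneously about twice as fast and lose very little strength during sound, probably because they are already depressed in silence. Their fitted time constants would largely reflect noise.

Record at 30–60 days, verifying hearing with auditory brainstem responses. Count each cell's spikes in silence, and allow for only a third to a half firing below 20 Hz. These cells offer the most recovery to fit.

Present 400 ms broadband bursts at 80 dB SPL, with gaps of 40–1280 ms in 4 s sweeps. Normalize the EPSP's maximum rate of rise to its pre-sound value, then fit strength at the second burst's onset against gap length. Expect a wild-type time constant near 200 ms. Compare genotypes separately below and above 20 Hz, checking that their spontaneous and evoked rates match.

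The strain advice rests on few animals, so confirm early that quiet controls drop to roughly 60% of baseline.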